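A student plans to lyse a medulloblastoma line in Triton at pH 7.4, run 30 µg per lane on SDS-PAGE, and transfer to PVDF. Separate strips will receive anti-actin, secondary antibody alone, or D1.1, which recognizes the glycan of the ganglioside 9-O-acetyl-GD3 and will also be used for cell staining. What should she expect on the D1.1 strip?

Model answer: Secondary antibody background need not confuse her, since it has its own control strip.

The prediction turns on whether a small detectable group outlasts processing. Such groups often do, because their survival doesn't require an intact specimen. Drugs, for example, can largely remain in pigmented rat eyes after brief formalin fixation, although nobody has established why. Here, sugars attached to proteins could reach the membrane. Expecting a blank, she might discard real bands and overestimate the lipid in stained cells.

She should suspect multiple bands. Protein-bound 9-O-acetyl sialic acid can survive blotting, and in pre-B leukemia D1.1 detects numerous proteins, including bands near 75 and 100 kDa, the latter attributed to sialylated nucleolin. Her line may differ, so she should add a reactive leukemia lysate, then immunoprecipitate any candidate protein and blot it with D1.1. Claiming the ganglioside requires analyzing a lipid extract prepared without alkali.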